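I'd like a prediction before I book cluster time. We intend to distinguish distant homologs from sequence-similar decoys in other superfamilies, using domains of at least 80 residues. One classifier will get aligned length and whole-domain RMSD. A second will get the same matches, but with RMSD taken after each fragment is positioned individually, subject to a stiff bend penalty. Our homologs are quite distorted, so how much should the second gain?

The allowance you are making for distorted relatives is available to every pair in the set. Whenever a fit becomes more forgiving, errors fall for impostors as well, and a classifier gains nothing unless the two groups move further apart.

Your homologs will indeed get smaller RMSDs. But the decoys share short fragments with their partners, and positioning those individually conceals their different architecture, so their RMSDs will drop sharply too. For distant domains the balance is known to be unfavorable, penalty included. Expect the second classifier to accept more decoys at the same sensitivity, although I can't give you a margin.

Make the first your working classifier, with matches found flexibly and RMSD from one rigid superposition. Be sure that it reads the untouched Cα coordinates, ignores all fragment transformations and fits every matched pair without pruning. Its RMSDs should generally be the higher ones over the same residues. Train the length weight and threshold separately for each version, and compare true negative rates on held-out superfamilies at one fixed sensitivity, such as 90%.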